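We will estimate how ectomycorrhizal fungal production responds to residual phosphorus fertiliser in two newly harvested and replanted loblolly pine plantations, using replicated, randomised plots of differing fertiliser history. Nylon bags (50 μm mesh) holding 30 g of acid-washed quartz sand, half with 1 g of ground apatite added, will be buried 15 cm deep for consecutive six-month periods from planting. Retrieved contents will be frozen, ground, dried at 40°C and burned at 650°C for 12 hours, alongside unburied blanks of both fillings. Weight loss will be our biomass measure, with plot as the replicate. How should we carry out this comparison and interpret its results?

I start with what the furnace measures: anything that burns or is driven off by 650°C. That includes hyphae of any kind, infiltrated organic matter and water bound in clay. Unburied blanks correct for losses from the sand and apatite, but not for anything that arrives underground. I would expect roughly milligrams of mycelium per bag, so a few milligrams of debris, or tens of milligrams of clay, could rival it.

Next I ask whose hyphae would enter. Sand bags favour ectomycorrhizal fungi in established forest because those fungi bring carbon from abundant living roots. Here the harvest has cut off that supply, and seedling roots will initially reach little of the plot. Meanwhile, dead roots and slash feed decomposers, which pass through 50 μm mesh and can explore sand using carbon from outside. They need only match a small ectomycorrhizal signal to mislead, and early on they could easily exceed it.

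If there were no ectomycorrhizal ingrowth at all, I would still expect weight loss above the blanks. It could even vary with fertiliser history and apatite, since decomposers also forage for phosphorus and previously fertilised plots may hold more residue. Randomisation would not separate those responses from the one you want.

I would therefore pair bags of both fillings in every plot with bags inside deep, root-free, solid-walled collars, at a fixed distance from seedlings. The open-minus-collared difference approximates root-dependent ingrowth, provided soil moisture stays similar. Before drying, I would reserve subsamples for ergosterol, to confirm fungal material, and ITS sequencing, to identify the guilds. Compare the plot-level differences across fertiliser histories, accounting for site and period, and expect values near zero at first. Without those checks, report weight loss only as organic matter accumulation, probably largely non-mycorrhizal in the early periods, rather than as ectomycorrhizal production.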